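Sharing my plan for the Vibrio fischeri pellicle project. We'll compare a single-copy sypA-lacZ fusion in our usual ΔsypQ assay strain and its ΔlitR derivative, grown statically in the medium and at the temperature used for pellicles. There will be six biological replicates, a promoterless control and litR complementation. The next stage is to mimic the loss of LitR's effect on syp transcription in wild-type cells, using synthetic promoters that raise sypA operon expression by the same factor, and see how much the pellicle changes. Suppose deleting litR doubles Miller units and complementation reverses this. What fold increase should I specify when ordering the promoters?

A doubling that complementation reverses would convince me that LitR affects the reporter in that strain. The promoterless control covers background activity, the single copy avoids plasmid copy number changes, and six replicates should resolve twofold. Clumping could distort the optical density in Miller units, but deleting sypQ should largely prevent that.

That deletion gives me pause, though, because you want to carry the number into cells that make the polysaccharide. Without SypQ, a static culture cannot build the normal pellicle. Cells in a pellicle sit packed at the air interface, with different oxygen, growth rates and autoinducer exposure, and LitR levels respond to quorum signalling. Matching medium and temperature doesn't reproduce those conditions. Interrupting polysaccharide assembly might also feed back on syp transcription through envelope stress.

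So your doubling could partly reflect the blocked pathway, or a larger effect confined to pellicle cells could be missing from it altogether. Complementation would look equally good in either case, since every strain being compared lacks sypQ. I can't predict the direction or size of the discrepancy, but your next experiment depends on that exact factor. An error would lead you to credit syp transcription with too much or too little of the litR phenotype.

I wouldn't specify twofold yet. First compare wild type and ΔlitR with sypQ intact, while pellicles are forming, measuring native sypA transcript by RT-qPCR from whole cultures including the pellicle, which avoids relying on optical density. Then order promoters centred on that ratio. It may turn out to be two, but the planned assay can't establish that.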